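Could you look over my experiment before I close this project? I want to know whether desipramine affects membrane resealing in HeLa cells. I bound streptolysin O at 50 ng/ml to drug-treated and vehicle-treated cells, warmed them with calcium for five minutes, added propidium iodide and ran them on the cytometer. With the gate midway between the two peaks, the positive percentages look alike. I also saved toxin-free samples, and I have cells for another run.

Keep the project open, because this design could miss a partial defect. First overlay each sample on its toxin-free control. Cells that remain slightly leaky move the dim peak rightward or collect between the peaks, and your midway gate scores many of them as healed.

Redraw the gate at the top edge of the toxin-free peak, around its 99th percentile with dead cells excluded. Check that baseline for both drug and vehicle, and leave the gate unchanged across doses.

Then make the challenge harder, since lightly wounded cells may catch up within five minutes. Bind 50–300 ng/ml on ice for five minutes, give one to two minutes at 37 °C with calcium, chill, and only then stain for five minutes. Keep a five-minute recovery alongside to distinguish delay from lasting failure.

Plot the percentage above the gate against dose, looking hardest where vehicle cells begin to fail. Include calcium-free tubes at a nonsaturating dose, in case the drug changes wounding itself.

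This approach has had mixed results elsewhere, so verify any difference by imaging attached cells.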